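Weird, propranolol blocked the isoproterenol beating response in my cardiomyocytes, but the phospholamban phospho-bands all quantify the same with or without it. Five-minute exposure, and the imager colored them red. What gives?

Red usually marks saturated pixels, so your bands have probably maxed out the detector and will quantify alike even if propranolol worked. The blocked beating response suggests it did.

Check for a shorter saved exposure, or reimage with a series starting below a second and use the longest with no red pixels. Adjusting contrast won't recover clipped data. If it still saturates, use a less sensitive substrate or rerun with about 2 to 5 µg of protein, including a twofold dilution series to confirm linearity. Normalize to total phospholamban, treating monomer and pentamer consistently.

If unsaturated bands still match, check which site your antibody recognizes. Ser16 is the PKA site you want, whereas Thr17 reports CaMKII. Then compare vehicle, isoproterenol, propranolol and both drugs. A strong vehicle band suggests high basal phosphorylation or poor phosphospecificity, which a phosphatase-treated sample will distinguish. Low vehicle signal with both isoproterenol lanes high suggests incomplete blockade, so try 10 nM isoproterenol after 20 minutes with 1 µM propranolol, keeping the blocker present throughout.

If the five minutes was your drug exposure, that's fine for Ser16. As a camera exposure, it's very long for such an abundant protein.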